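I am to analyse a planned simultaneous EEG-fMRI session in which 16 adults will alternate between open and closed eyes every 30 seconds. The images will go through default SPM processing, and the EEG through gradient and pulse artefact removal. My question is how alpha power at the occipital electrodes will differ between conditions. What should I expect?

I notice an automatic brightness cutoff in that pipeline, and such rules discard real cases that look faint. EEG equipment, probably the cables, can darken cortex enough for SPM to omit it, so a missing cluster may never have been tested.

That could well happen to these images. To mislead me, though, the mask would have to stand between the data and my measurement, and my measurement is scalp voltage. No voxel enters it. I expect the familiar rise in alpha with eyes closed. I will clean the EEG, calculate 8–12 Hz power in each condition and compare within participants, with no mask repair needed for this answer.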